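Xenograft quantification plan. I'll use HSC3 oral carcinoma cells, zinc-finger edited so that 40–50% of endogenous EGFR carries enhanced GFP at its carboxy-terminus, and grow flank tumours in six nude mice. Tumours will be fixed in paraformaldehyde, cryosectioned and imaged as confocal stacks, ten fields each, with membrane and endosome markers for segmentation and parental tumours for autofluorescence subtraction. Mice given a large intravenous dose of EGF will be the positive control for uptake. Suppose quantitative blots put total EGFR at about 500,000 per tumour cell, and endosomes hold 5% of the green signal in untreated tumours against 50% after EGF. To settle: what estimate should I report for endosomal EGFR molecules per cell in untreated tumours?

Each tagged receptor carries one GFP, so the endosomal share of background-corrected fluorescence estimates the endosomal share of receptors. Could the tag make that share unrepresentative? It would have to change trafficking substantially, but carboxy-terminal GFP leaves the phosphorylation and Cbl-docking sites intact, expression is endogenous, and the rise to 50% after EGF shows efficient uptake. Tagged receptors can therefore stand for the whole pool, with no further correction for 40–50% tagging because the blots count both forms.

Report 0.05 × 500,000, or roughly 25,000 endosomal EGFR molecules per cell, with uncertainty from the blots and variation between mice.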